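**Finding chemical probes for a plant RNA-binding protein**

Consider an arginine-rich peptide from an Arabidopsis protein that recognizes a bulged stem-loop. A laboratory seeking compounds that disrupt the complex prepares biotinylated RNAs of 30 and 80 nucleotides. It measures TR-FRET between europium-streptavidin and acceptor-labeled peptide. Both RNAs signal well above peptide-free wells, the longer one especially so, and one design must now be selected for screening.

Both designs rely on streptavidin, and neither has faced a competitor. Streptavidin detection and extra RNA can each add signal unrelated to the binding site, concealing inhibitors. Because this warning comes from Tat-TAR alone, it must be tested here. Substitute a binding-site mutant for each partner in turn, and look for a 665/615 nm ratio approaching background. Then require competition by unlabeled wild-type partners but not by mutants. If the designs fail, test FLAG-peptide, europium anti-FLAG and short Cy5-RNA. Signal loss in these controls should decide the selection.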